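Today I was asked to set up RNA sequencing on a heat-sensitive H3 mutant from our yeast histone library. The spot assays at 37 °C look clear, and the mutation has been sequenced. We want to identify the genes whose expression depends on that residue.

The gene list will only mean that if the substitution causes the differences. A diploidized stock or a stray mutation would affect every replicate alike. Before extracting RNA, I'll integrate the allele into a fresh haploid and build its wild-type control the same way. Anything I cross gets flow cytometry first, against known haploids and diploids, because normal mating doesn't prove haploidy. The heat sensitivity could disappear or deepen. I'll check that it recurs and tracks with the allele, then use independent rebuilt isolates as my replicates.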